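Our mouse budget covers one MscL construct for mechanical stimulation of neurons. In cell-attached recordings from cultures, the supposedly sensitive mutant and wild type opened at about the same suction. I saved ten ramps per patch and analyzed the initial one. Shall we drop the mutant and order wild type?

Rescore the later ramps before ordering. Initial ramps often evoke small, flickering partial responses whose thresholds can conceal a mutation's effect. Blind to construct and pressure, pick out the full responses, which are larger, smoother and fall sharply to baseline on release. Average their onset pressures per cell and compare those, never mixing in partial values. A sensitive mutant's threshold may fall by nearly half. Evidence is limited, so confirm with excised patches. Then try your intended stimulus on intact cultures, since undisturbed neurons may behave more like the early sweeps.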